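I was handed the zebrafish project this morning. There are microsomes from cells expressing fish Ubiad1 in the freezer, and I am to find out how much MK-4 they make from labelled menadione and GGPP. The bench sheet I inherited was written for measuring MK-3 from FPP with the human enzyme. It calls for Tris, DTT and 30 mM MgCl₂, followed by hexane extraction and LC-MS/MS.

That 30 mM magnesium belongs to an FPP assay, and I am changing donors. In human UBIAD1 microsomes, it helps FPP and GPP but suppresses MK-4 formation from GGPP, which peaks with none added. Copying the sheet could make the fish enzyme look feeble.

I will run GGPP at 0, 0.1, 1, 10 and 30 mM added MgCl₂, with a separate FPP series, and keep the supplement only where it helps. Reports on the human protein conflict, and fish may behave differently, so I will also scan pH before settling the recipe.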